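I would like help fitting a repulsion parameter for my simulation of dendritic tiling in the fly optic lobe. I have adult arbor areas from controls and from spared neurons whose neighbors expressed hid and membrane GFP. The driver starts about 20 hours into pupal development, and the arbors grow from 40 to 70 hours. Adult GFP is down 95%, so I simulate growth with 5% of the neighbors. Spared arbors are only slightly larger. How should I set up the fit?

Fitting now could make repulsion look much weaker than it is. Your model would attribute modest overgrowth to an almost empty field, whereas the real arbors may have grown among plenty of membrane. Removal by Hid can take days, leaving roughly half the signal 50 hours after onset, which is the end of your growth period.

First obtain the missing input. Image counterstained ablated and control brains at 40, 55 and 70 hours. Within a fixed region and depth, compute R = mean GFP / mean neuropil stain. The remaining fraction is mean R(ablated) / mean R(control) at the same age. Adult controls would mix in developmental changes in expression.

Next, repeat this with a driver starting near pupariation, even if its adult loss is identical. Base the fit on the driver leaving least during growth with intact layers and input targeting, and check it against the other.

Replace your constant 5% with the measured curves, since my estimate of half has little evidence behind it. GFP includes debris, so also test how the fit changes if some remaining material does not repel.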